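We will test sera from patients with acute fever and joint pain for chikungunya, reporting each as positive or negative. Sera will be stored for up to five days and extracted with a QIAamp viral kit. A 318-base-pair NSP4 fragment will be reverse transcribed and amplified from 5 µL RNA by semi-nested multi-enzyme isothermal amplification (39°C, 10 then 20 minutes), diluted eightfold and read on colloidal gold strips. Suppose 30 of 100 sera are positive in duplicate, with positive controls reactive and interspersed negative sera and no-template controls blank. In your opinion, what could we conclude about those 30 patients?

This assay copies viral RNA into DNA and amplifies a chikungunya NSP4 sequence in two stages, with the semi-nested step adding sensitivity and a further requirement for matching sequence. Labelled product is then captured on the strip as a visible line. A positive therefore depends on the target being present in the reaction. The reactive positive controls show that the chemistry worked, while the blank no-template controls and interspersed negative sera argue against contamination or nonspecific signal. Agreement between duplicates makes a sporadic strip error unlikely.

Storage for up to five days raises the question of RNA degradation, particularly if the sera are not kept cold. To alter the interpretation of these 30 results, however, storage would have to turn a negative specimen positive. Degradation pushes the other way, since it removes template and cannot create a chikungunya sequence. Whatever was lost from these specimens, enough survived to be detected twice. Any effect would fall on weakly positive specimens among the other 70, and would leave the conclusion about the 30 unchanged.

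Those 30 patients had detectable chikungunya RNA in their serum when sampled and should be reported as positive. Because viral RNA generally circulates for only about the first week of illness, its presence alongside acute fever and joint pain supports a diagnosis of acute chikungunya infection. An infection long past would not explain it, as it might an IgG result. The strips give a qualitative answer, so suitable wording for each report is: "Chikungunya virus RNA detected, consistent with acute infection."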